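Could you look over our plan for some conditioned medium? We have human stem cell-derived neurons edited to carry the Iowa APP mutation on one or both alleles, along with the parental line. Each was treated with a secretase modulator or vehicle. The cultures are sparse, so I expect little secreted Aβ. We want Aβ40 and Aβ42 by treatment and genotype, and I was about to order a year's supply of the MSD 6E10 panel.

Try a plate each of the 6E10 and 4G8 panels before committing. Iowa alters residue 23, within the 4G8 epitope, which seems to favor your choice. Yet position alone cannot rank assays. Arctic lies in that epitope too, and 4G8 is said to be more sensitive in young homozygous Arctic mouse brain. Support for that is slim, and your material needs its own test.

1. Pool medium within each genotype and prepare twofold dilutions, starting as concentrated as the assay allows.
2. Run identical aliquots on both panels, including spiked aliquots and standards containing matching amounts of fresh medium.
3. For Aβ40 and Aβ42 separately, find the greatest dilution that remains quantifiable with acceptable linearity and recovery. Buy the panel that goes furthest.
4. Report concentrations, Aβ42/Aβ40 and fold changes over vehicle.

The better panel could still under-read Iowa peptide. A constant detection factor should cancel in fold changes within homozygotes, but may not in heterozygotes, which secrete a mixture. Absolute comparisons between lines require matching Iowa and normal synthetic calibrators.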